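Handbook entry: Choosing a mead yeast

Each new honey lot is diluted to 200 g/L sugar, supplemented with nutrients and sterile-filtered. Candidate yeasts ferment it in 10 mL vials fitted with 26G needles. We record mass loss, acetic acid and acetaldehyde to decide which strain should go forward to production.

A quick run on the shaker can misjudge a yeast's acidity. Shaken 5 mL fills tend to understate acetic acid, while shaken 3 mL fills raise it and acetaldehyde far above wine values. Mean CO2 curves can match larger shaken vessels in both cases.

1. Dispense 5 mL and leave it unshaken. This repeats best among tested setups, probably because it limits oxygen uptake.
2. Pitch 2 × 10⁶ viable cells/mL and hold at 24 °C, so that candidates start equally.
3. Weigh two or three times daily, since mass lost per litre tracks CO2.
4. Require sugar below 1.5 g/L, because unfinished meads are not comparable.
5. Suspect aeration if all strains greatly exceed wine's usual 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.
6. Before trusting rankings, run four strains, six vials each, both still and shaken, because this guidance comes from grape must and labs disagree. Average each trait's within-strain variation (100 × standard deviation / mean), sum kinetics and metabolites separately, and keep the lower-scoring condition.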